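Small alkaloid peaks from tea might suggest little contamination. Yet wetting the tea before citrate-buffered acetonitrile extraction itself lowers the signal, probably because the charged alkaloids remain in a water layer that nobody analyses.

Similarly, a partly digested membrane complex can leave a heavily labelled fragment atop a gradient, possibly loosened by detergent, so its main peak underrepresents that region. In each case, the assay apparently receives only part of its target.

**Worked case**

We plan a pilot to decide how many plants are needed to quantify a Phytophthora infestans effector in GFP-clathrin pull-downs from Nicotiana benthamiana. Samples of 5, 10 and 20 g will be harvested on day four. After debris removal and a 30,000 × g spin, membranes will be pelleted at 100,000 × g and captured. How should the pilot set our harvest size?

Here too, measurement follows a separation, so diverted signal will look like scarcity. The slow pellet is the counterpart of the water layer and the gradient top. Omitting it would inflate the apparent tissue requirement, or make the project seem impossible.

Effectors in this system co-purify predominantly from the 30,000 × g pellet, probably because early endosomes retain clathrin. Build the pilot around that pellet, resuspended without detergent, and capture the fast pellet separately for comparison. Judge by eluates from equal tissue, since crude blots show bait and effector in both. Then choose the smallest harvest whose slow-pellet eluate gives a reliably measurable band.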